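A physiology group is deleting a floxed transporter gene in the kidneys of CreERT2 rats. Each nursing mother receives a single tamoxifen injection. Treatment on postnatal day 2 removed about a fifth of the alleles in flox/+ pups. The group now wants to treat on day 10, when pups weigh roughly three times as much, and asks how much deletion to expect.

1. Most people would first divide by three. Is that safe?

No. In mouse kidney, measured deletion can fall much faster than growth predicts. Rats may differ, so measure the transporter locus for each induction day.

2. How sensitive should the day 10 assay be?

Design for 1% or less. Merge digital PCR wells to collect at least 100 recombined-junction positives. Percent deletion is 200 × junction copies/two-copy reference copies.

3. Would comparing copies inside and outside the floxed segment suffice?

No. Noise swamps such small losses, and excised circles can register as undeleted. Confirm every age with a calibrated junction assay.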